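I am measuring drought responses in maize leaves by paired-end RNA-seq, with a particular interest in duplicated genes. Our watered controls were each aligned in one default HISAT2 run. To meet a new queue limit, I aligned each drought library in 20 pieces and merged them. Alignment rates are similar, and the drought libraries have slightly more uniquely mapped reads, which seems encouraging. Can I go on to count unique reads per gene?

Realign first so that both groups are divided the same way, preferably among a few multithreaded processes. At present, treatment is confounded with processing.

Each HISAT2 process remembers the splice sites it has encountered, and these seem mostly to reveal additional places where a read fits. A small piece learns fewer junctions, so a read that fits two gene copies may be reported at only one. Your higher unique fraction could therefore reflect overlooked alternatives, even with a steady alignment rate.

To measure this, align one drought library whole and compare it with its 20-piece version. Compute 100 × (merged − unsplit) / unsplit for unique reads and for secondary alignments. Then pair up unique reads by name and mate, count changes of chromosome or position, and compare mismatch rates.

As a loose guide, unique reads gain a percent or two and secondary alignments lose around a tenth. That guide has a narrow basis in human data, and maize may differ. Look into a reversed or much larger change before counting genes.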